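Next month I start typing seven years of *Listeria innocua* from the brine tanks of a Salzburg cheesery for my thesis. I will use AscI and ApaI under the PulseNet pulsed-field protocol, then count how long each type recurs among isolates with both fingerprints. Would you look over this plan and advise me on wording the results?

Your filter could remove the longest-recurring types, because some dairy *L. innocua* type with AscI but not ApaI. Redigest any failures from fresh plugs with each enzyme, beside a control that ApaI cuts. If they alone fail ApaI again, your best opening move is to type by AscI and record them as "ApaI non-typeable".

You could then safely write that the failure was reproducible and is likely inherent to the strains. Claiming that methylation caused it, or that shared failure proves identity, would overreach. Count recurrence from every good AscI pattern.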